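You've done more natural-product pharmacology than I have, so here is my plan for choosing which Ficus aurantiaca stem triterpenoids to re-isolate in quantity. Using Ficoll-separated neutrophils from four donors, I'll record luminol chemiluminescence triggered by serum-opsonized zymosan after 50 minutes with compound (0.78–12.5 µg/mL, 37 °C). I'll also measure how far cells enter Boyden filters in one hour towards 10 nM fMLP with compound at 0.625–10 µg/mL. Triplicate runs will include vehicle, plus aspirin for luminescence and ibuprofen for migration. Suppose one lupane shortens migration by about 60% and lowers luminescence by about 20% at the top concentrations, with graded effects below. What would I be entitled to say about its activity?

Following the cells first, the obvious worry is that a lipophilic triterpenoid kills some of them, which would lower both readouts. Your two assays help to size that. The luminescence cells spend 50 minutes at a slightly higher concentration and still produce about 80% of a response that requires living, metabolically active neutrophils. The migration exposure is of similar length, so extensive killing there is unlikely. Distance into a filter is also fairly insensitive to losing a minority of cells, because the survivors still advance. Death could account for the small luminescence drop, but hardly for a 60% shortening of migration.

The compound itself can precipitate or stick to plastic, filter and any serum protein. Your top doses are roughly 20–30 µM, so some loss is plausible. That would generally understate potency, and the graded response suggests that available compound rises with dose. I would simply report the concentrations as nominal.

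Finally, the light depends on oxidase activity, peroxide formation, myeloperoxidase and luminol oxidation. Modest scavenging or peroxidase inhibition could remove 20% of the signal without altering the respiratory burst itself, so that small effect cannot be assigned a mechanism. Neither would create a false distance reading in the filter.

You would be entitled to say that this lupane inhibits fMLP-stimulated migration of human neutrophils in vitro in a concentration-dependent manner, reaching half inhibition within the tested range, with only a weak effect on zymosan-induced chemiluminescence. That makes it a sensible choice for re-isolation. Because the assays use different stimuli, you cannot yet say whether it acts on fMLP signalling or on movement generally, nor claim anti-inflammatory activity in vivo. With more material, I would test IL-8 as a second attractant and migration without a gradient, and include a viability reading at the top dose, which I would expect to show mostly living cells.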